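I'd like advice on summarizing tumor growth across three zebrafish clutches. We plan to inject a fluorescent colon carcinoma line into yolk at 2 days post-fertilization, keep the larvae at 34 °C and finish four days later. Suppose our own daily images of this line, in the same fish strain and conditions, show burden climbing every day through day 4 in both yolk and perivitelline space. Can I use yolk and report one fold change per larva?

Yes, use the yolk and divide final burden by initial burden.

That design causes trouble when a line fails in yolk despite growing elsewhere, or when burden peaks before the last measurement. B16 mouse melanoma in yolk at 31 °C, for instance, expands for three days and then abruptly declines. Outcomes also differ among labs, which is why you should check a line daily at two sites. The images you describe are that check. They cover your temperature, strain and full time window, and they show uninterrupted growth.

1. Photograph each larva on days 0 and 4 with identical settings, avoiding saturated pixels.
2. Calculate burden as projected tumor area × mean fluorescence, calibrated to cell number.
3. Divide each larva's day 4 burden by its day 0 burden.
4. Summarize those ratios by clutch, showing their spread and the number of larvae.

There is no peak to analyze separately and no late loss that would call for dexamethasone. Go ahead with all three clutches as planned.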